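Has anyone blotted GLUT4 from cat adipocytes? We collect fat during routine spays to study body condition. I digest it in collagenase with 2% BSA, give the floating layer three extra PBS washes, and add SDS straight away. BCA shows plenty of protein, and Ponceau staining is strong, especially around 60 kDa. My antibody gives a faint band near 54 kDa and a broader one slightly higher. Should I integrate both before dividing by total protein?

That strong Ponceau band around 60 kDa points to albumin from your digest. Only 5 µL of 2% BSA contains 100 µg of protein, while fat cells supply very little, so extra washing can still leave a troublesome amount.

Do not combine the bands. The upper one may be antibody sticking to albumin. The lower one is probably GLUT4, looking faint because BCA counted albumin and you consequently loaded too little cellular material. Ponceau counts it too, so dividing by the stain preserves the error.

At the next spay, make up the collagenase without BSA, wash the cells three times in albumin-free DPBS with 5 mM glucose and 50 µg/mL gentamicin, and lyse directly. Process half that tissue your old way, since the expectation of equal yield rests on little evidence. Compare recovery and probe both lysates for BSA. An upper band that vanishes along with albumin should be excluded.

For existing samples, try actin as the reference once you have shown it is stable across body conditions. You must still keep the false band out of your measurement.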